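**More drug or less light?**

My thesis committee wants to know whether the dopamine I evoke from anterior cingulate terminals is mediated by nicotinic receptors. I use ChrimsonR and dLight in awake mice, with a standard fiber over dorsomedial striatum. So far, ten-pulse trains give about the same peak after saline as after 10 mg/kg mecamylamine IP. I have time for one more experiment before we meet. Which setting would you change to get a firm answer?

**Top answer:** Change the route, and put the mecamylamine right where you record. You will need an optofluid cannula, which pairs a fiber with a fluid channel, so plan on adding infusion access or preparing new mice.

Your present result settles little. An IP dose that removes much of a sensory dopamine response can leave terminal-evoked release untouched. Peripheral effects restrict higher doses, and there is no assurance that dimmer light will help.

Collect about 7.5 minutes of baseline with a train every 30 seconds. Run in fresh, filtered drug (2 µg/µL in sterile saline) at 0.06 µL/min, and record again after 10 minutes. Do the same with saline on counterbalanced days. Express each post-infusion peak as a percentage of its baseline, then compare treatments within animals. If you z-score, scale both recordings together.

Expect to lose a bit more than half, although the recipe is only a starting point. Mecamylamine this concentrated can also affect NMDA receptors, so check that evoked acetylcholine or interneuron calcium signals persist before calling the effect purely nicotinic.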